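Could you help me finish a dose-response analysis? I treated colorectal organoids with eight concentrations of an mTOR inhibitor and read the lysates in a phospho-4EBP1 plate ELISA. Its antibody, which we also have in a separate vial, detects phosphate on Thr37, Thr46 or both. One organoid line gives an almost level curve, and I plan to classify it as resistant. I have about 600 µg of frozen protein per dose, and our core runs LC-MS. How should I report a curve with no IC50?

Hold off on that classification. A molecule that drops from two phosphates to one still registers in your ELISA, so the double form could be falling with dose while the single form rises to replace it. Curve fitting cannot untangle that sum, but the forms differ by 79.97 Da.

1. Order heavy-isotope standards for the singly and doubly phosphorylated peptide, plus an unmodified 4EBP1 peptide from elsewhere in the protein.
2. Digest 150 µg per dose with a protease that preserves the epitope and keeps both threonines together. Spike every digest equally, then desalt.
3. Capture the phosphopeptides on beads carrying your ELISA antibody. Capture the unmodified peptide with its own antibody.
4. Have the core measure each endogenous/heavy ratio, and divide it by the corresponding vehicle ratio.
5. Divide by the unmodified peptide's fold change, then plot separate curves for the single and double forms.

Repeat some captures to estimate noise. If the double form declines with dose, the drug is affecting this pathway, and that is the curve to fit.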